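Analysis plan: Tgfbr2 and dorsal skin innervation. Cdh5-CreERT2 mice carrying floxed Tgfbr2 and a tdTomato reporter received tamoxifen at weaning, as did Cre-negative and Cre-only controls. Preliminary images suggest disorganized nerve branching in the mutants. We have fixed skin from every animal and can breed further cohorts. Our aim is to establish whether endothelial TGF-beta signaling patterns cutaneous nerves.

Attribution will rest on a second driver. Cdh5-CreERT2 also recombines perineurial cells, which ensheath nerve bundles and express VE-cadherin, and receptor loss there can change branching. Neither existing control separates this route from a vascular one.

First, we will map tdTomato under our tamoxifen schedule, since labeling may vary with age and dose. Thick sections stained for CD31, neurofilament and S100β will be read in single confocal planes. CD31-negative tubes enclosing axons and Schwann cells will be scored as perineurium. Tubular shape and VE-cadherin will not count as evidence of a vessel. We will prioritize bundles of more than five fibers, because the thinnest branches seldom have a VE-cadherin-positive sheath.

Second, we will measure Tgfbr2 expression and its loss in cells sorted on tdTomato. CD31 selection would discard the perineurium. Cells expressing Krt19, Slc2a1, Itgb4 and Perp without Pecam1 will be annotated as perineurial, even if pseudotime suggests endothelial progenitors. Labeled Schwann and mural cells will also be checked. If all non-endothelial populations lack Tgfbr2 expression or retain the gene, the concern recedes.

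Third, and most important, we will delete Tgfbr2 with Krt19-CreERT, which labels perineurium but spares skin vessels. Because labeling is sparse, the outcome will be branch points per reporter-positive nerve structure, scored blind and summarized per mouse against reporter-bearing controls. We will match hair cycle stages, since nerves remodel with the cycle, and examine follicle morphology and cycling, since this driver also targets follicles. Tests will be two-sided because evidence for perineurial control of branching is thin and does not predict this gene's effect.

A reproduced phenotype will support a perineurial role, while a negative result will be inconclusive. An endothelial claim will require a driver verified to spare perineurium. Meanwhile, we will report a requirement in Cdh5-expressing cells, including endothelium and perineurium, with their contributions unresolved.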